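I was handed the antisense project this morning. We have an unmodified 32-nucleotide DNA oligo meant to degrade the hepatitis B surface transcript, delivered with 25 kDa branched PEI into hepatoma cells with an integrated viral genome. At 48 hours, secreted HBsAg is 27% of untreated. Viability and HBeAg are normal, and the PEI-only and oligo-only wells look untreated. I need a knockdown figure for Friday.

I could write 73%, but which well shows what an irrelevant oligo does inside PEI? None does. Short DNA complexed with branched PEI can remove about half of secreted HBsAg without targeting anything, while sparing viability and HBeAg. Each ingredient is inactive alone, so my clean controls don't help. PEI with plasmid would miss it too.

So I need a new plate with a non-targeting 32-mer complex, matched for strandedness, backbone, dose and PEI-to-DNA mass ratio. Then I'll calculate 1 − T/C, where T is the targeting signal and C is that control. If T stayed at 27% and C came out at 45%, I could claim only 40%. That assumes the effects multiply, so I'll show both against untreated as well.

Could I just use less? The suppression can stay flat across doses, so I'll titrate both oligos together. I'll also try another carrier, confirm uptake with a fluorescent oligo, and look for transcript loss relative to the control. The evidence behind "about half" is narrow, so Friday's figure stays provisional until I've measured C myself.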